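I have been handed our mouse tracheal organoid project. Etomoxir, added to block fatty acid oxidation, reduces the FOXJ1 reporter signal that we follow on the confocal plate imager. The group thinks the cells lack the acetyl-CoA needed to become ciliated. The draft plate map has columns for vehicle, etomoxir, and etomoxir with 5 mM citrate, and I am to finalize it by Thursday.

Citrate or acetate at 5 mM can stop airway differentiation by itself, even after pH adjustment, possibly through feedback on fatty acid oxidation. My organoids could therefore regain acetyl-CoA and stay dark.

I need a citrate-only column, matched pH and sodium, day 0 images, and three independent cultures. I will read that new column before ordering any metabolite assay. With mean log signals V for vehicle, I for etomoxir, and S for citrate alone, even a perfect bypass would recover only about (S − I)/(V − I) of the loss. If that is near zero, the rescue is uninformative, and I must look for a lower, harmless dose.

On another plate I will leave oxidation intact and restrict cytosolic acetyl-CoA, inhibiting SLC25A1 and ATP citrate lyase separately from the start of differentiation. This can reduce ciliation, but laboratories disagree, so both plates need testing in our organoids. Fewer cilia on healthy cells would fit a shortage. I will believe a negative only after confirming depletion through histone acetylation and trying knockdown or BMS-303141.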